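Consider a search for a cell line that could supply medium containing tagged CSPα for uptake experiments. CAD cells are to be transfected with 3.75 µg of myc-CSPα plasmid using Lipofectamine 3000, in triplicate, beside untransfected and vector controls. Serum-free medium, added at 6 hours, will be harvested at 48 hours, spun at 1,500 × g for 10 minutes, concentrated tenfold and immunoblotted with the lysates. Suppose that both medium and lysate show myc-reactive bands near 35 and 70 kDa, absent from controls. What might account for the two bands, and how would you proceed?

CSPα has a mass of about 22 kDa, but the tag and extensive palmitoylation bring it near 35 kDa on gels. It also forms SDS-resistant dimers, which fit the 70 kDa band. Blank controls argue against antibody cross-reaction, including with residual albumin.

If the uptake experiments later failed, the step these controls could have missed is release from damaged cells, since a 1,500 × g spin leaves small debris. This would have to supply much of the signal to matter. CAD cells tolerate serum withdrawal and differentiate, so it is unlikely to dominate in healthy cultures, although transfection causes some death.

Overexpression might also drive release beyond natural levels. That would limit claims about endogenous secretion, but the aim is to supply tagged protein, which this medium does regardless.

The bands are therefore most likely palmitoylated myc-CSPα monomer and dimer, and CAD cells are a reasonable source. Confirm identity with an anti-CSPα antibody and a downward shift after hydroxylamine, and check viability or LDH release at harvest. Then clear the medium at about 10,000 × g, pellet an aliquot at 100,000 × g to establish whether the protein is particulate, and begin uptake trials with vector-conditioned medium as the control.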